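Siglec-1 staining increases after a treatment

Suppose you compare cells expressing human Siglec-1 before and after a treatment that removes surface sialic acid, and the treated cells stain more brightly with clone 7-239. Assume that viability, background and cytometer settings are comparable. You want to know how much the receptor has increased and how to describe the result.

Stain both conditions with clone 7D2 before assigning any increase to the receptor. On mouse lymphoid cells overexpressing human Siglec-1, surface sialic acids hold back 7-239 binding. Neuraminidase raises that signal while 7D2 edges up only slightly, a gap that added receptor cannot explain. In other cells, regard this as a possibility to test, especially before you rebuild a panel or reinterpret old results. Repeating the 7-239 stain alone will not settle it.

1. Wash untreated cells three times in PBS and split them into matched samples.
2. Incubate one with 0.4 U/ml Clostridium perfringens neuraminidase and the other with PBS for 1 hour at 37 °C and 700 rpm.
3. Check that the enzyme reduces binding of MAL-II, a lectin that recognizes sialic acid. Otherwise, a failed digestion could falsely reassure you.
4. Titrate each antibody on both samples for 30 minutes at 4 °C. Give each clone its own tubes to exclude interference.
5. Subtract background and calculate the treated-to-control fluorescence ratio at each concentration.

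If the 7-239 ratio greatly exceeds the 7D2 ratio, move abundance comparisons to 7D2. If both are well above 1, assess surface protein by biotinylation and immunoblotting. If neuraminidase leaves 7-239 unchanged, that clone remains reasonable for your cells.

For the first outcome, you can write, "Desialylation increased 7-239 staining much more than 7D2 staining, indicating altered antibody binding." You can also offer, as the likeliest explanation, that sialic acids on the same cell occupy the ligand site and obstruct the epitope. Claiming to have demonstrated that mechanism would go too far. So would declaring receptor levels unchanged, since a slight 7D2 gain may include some additional protein.

Report both stains, use 7D2 as the approximate guide to abundance, and leave out any claim of upregulation that rests solely on 7-239.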